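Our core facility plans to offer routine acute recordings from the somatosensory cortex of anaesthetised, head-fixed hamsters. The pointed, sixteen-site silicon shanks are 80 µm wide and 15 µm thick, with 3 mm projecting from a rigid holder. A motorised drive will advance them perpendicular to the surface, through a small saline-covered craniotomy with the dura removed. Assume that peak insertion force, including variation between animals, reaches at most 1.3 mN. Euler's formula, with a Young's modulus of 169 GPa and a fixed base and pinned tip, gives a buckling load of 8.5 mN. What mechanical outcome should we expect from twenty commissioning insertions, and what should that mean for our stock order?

The shank bends most easily through its thickness, with a second moment of area of 80 × 15³/12 = 22,500 µm⁴. For a 3 mm length, this reproduces the stated buckling load of 8.5 mN, about 6.5 times the maximum insertion force. Direct compression is only about 1.1 MPa, hundreds of times below the fracture strength of silicon.

The assumption capable of erasing this margin is the pinned tip. A tip completely free to slide would buckle at about 1.04 mN, below the 1.3 mN peak. However, sliding is easiest at first contact, when the load is almost zero. By the time the force approaches 1 mN, a pointed tip advancing perpendicularly is seated in a dimple in the pia or has already penetrated it.

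That seat is soft, so its stiffness matters. A lateral spring of roughly the load divided by the length, or 0.4 N/m, would hold the tip even with a hinged base. With the base clamped, the requirement falls to about 0.1 N/m. As a rough estimate, tissue supporting 1.3 mN at a dimple depth of 0.5 to 1 mm has an indentation stiffness of 1 to 3 N/m, and its lateral stiffness should be of the same order. The restraint is therefore ample, and it improves as tissue surrounds the advancing shank.

Skating on tough dura is excluded by its removal, and variation between animals is already included in the force limit. Head fixation, anaesthesia and the small craniotomy limit sideways motion. Even a 100 µm tip deflection would produce only about 40 MPa at the base, well short of fracture.

All twenty insertions should therefore proceed without buckling or breakage from insertion loading. Commissioning can go ahead as planned, with the normal stock order and only the usual spares for handling accidents and wear.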